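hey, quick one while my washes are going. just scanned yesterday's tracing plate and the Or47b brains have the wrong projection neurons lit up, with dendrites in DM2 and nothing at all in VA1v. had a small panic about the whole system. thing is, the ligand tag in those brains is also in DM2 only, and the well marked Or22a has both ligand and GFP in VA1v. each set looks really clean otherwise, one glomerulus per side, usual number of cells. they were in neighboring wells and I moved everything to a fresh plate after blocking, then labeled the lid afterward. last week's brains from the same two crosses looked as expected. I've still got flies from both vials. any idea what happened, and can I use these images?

You almost certainly swapped the two sets, either during the move to the fresh plate or when labeling the lid. Or22a neurons project to DM2 and Or47b neurons to VA1v, so each well shows exactly the right pattern for the other genotype. The ligand tag is the giveaway, because it reports where the driver is active regardless of any tracing. Ligand and GFP agree in both sets, so your system is working fine.

The only other realistic possibility is that the flies were switched earlier, at collection or dissection, or that the vials were mislabeled. Last week's correct results make a problem with the crosses themselves unlikely.

And yes, you can use the images. The two patterns are unmistakable, and the ligand channel identifies each brain. Here's what I'd do:

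1. Check the ligand channel in every brain and assign its identity from that, leaving out any that are ambiguous. Clean, uniform sets suggest a straight swap with no mixing.

2. Keep the raw files under their original names, and note the correction and your reasoning in your notebook and alongside the images. Mark the slides too, so nobody gets the same scare later.

3. Dissect three to five flies from each vial with your next stain, keeping them in separate, prelabeled tubes. If they match their labels, the swap happened during handling. If they're reversed again, check the vial labels against your cross records and reset the crosses from stocks if there's any doubt.

For checking the tracer and counting projection neurons, carry on with the corrected labels now. For a publication figure, or any claim about where these drivers express, I'd use the repeat, since its genotypes won't have been inferred from the staining.

Next time, label the plate base before anything goes in, leave an empty well between genotypes, and move one set at a time. Lids are easy to put back the wrong way round.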